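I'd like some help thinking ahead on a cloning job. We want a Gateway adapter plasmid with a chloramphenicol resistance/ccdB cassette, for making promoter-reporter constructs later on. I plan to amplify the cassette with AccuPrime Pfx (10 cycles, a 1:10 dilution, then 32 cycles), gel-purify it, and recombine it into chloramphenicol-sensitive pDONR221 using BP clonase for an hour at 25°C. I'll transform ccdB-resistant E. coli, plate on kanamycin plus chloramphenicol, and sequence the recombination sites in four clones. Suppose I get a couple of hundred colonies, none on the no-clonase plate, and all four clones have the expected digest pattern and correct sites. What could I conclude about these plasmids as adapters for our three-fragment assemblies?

You could conclude that you have the intended adapter, with the cassette between correct attL1 and attL2 sites, and that it is very likely to work in your three-fragment assemblies with compatible flanking clones.

The evidence fits together well. Kanamycin selects for the donor backbone and, because your donor is chloramphenicol-sensitive, chloramphenicol selects for the incoming cassette. The empty no-clonase plate argues against template carryover or contamination. The digests confirm the overall structure, and sequencing confirms the sites that LR clonase will need.

The part you haven't observed directly is ccdB activity, since a resistant host grows whether the gene works or not. Could 42 PCR cycles have broken it? The coding sequence is only about 300 bp, and Pfx proofreads, making roughly a few errors per million bases per doubling. The reactions plateau, so allow about 25 to 30 real doublings. That gives a rough estimate of 2 to 3% of molecules with any change in ccdB, and only some of those changes would inactivate it. For mutants to dominate, they would need a strong growth advantage, which a resistant host largely removes during a single plating and miniprep. A couple of hundred colonies with four correct digests also gives no hint that you recovered only rare, rearranged survivors. Any one clone is therefore very likely to have active ccdB, and the chance of all four being defective is remote.

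Pick one clone, make a glycerol stock and keep the others as backups. Propagate it, and any assembly that retains the cassette, in the resistant strain with chloramphenicol plus the backbone antibiotic. When you later replace the cassette with an insert, transform a sensitive strain lacking the F episome, such as DH5α or TOP10, so that plasmids still carrying ccdB are eliminated.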